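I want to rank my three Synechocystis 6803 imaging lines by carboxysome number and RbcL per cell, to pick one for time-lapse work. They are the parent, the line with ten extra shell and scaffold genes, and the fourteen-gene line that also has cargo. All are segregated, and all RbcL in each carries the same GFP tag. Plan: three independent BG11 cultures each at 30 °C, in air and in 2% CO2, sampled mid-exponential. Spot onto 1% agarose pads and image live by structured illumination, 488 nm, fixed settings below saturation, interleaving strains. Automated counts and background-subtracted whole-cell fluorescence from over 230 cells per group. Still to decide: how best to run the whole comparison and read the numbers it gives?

Your fluorescence ranking depends on GFP tracking RbcL equally across the lines. Tagging could alter RbcL abundance, but all three carry the same fusion, with no untagged pool. Any change would be real protein content in the lines you are choosing between. Maturation takes roughly half an hour to an hour against doubling times of roughly 8–24 hours, so the dark fraction should be under about 10%, and differ between strains by only a few percent. That could only disturb a near tie.

For counting, structured illumination resolves roughly 120 nm laterally and 300 nm axially. Carboxysomes are roughly 100–300 nm across, with several to perhaps a dozen in a 2 µm cell. Most should be separable, although tight clusters will merge. Unusually bright or elongated spots would flag undercounting in the engineered lines.

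Cells from 2% CO2 also begin adjusting on the pad, but substantial changes in protein and carboxysome content take hours. Imaging within about 15 minutes should preserve the comparison.

Your plan should give a sound ranking. Take full-depth stacks of fresh fields through a GFP bandpass filter that excludes pigment emission. Count on reconstructions using one detection rule, and measure whole-cell fluorescence from the summed raw frames, since reconstruction can rescale intensity. Rank air and CO2 separately using culture means, and check cell size, since larger cells hold more. Read fluorescence as relative RbcL per cell, and choose the line with plentiful, well-separated spots and normal growth under your intended time-lapse condition.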